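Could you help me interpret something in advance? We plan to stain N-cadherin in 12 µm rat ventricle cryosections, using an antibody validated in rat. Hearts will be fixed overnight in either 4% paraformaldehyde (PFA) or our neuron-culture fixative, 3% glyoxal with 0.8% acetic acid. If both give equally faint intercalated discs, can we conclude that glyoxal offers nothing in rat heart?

Most people would question the antibody's species reactivity, but yours is validated in rat. I'd look at the fact that one borrowed mixture represents a whole method. An additive that suits one specimen can spoil another, and a tie with a weak control then hides the loss. Your neuron recipe brings acid with it, and overnight PFA is an undemanding benchmark, so you could discard a good fixative.

In mouse heart, that much acid cuts N-cadherin signal-to-noise roughly sixfold, for unknown reasons, and plain glyoxal is the place to start. In rat, this is only a suspicion. Test it by mixing 3.75 mL of 40% glyoxal with 46.25 mL PBS, without acid or ethanol, and fixing overnight at 4°C. Keep your two conditions, add a 15-minute PFA control, and compare peak-to-valley intensities across discs. If acid is responsible, plain glyoxal should clearly beat your mixture, so withhold judgement until you have tried it.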